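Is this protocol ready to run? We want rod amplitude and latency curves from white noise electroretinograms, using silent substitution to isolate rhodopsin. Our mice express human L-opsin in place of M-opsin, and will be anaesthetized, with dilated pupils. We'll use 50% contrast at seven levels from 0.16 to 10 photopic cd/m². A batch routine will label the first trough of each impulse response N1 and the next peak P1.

Best answer: The usual objection is that mouse rod and M-cone spectra overlap too much for isolation, but your red-shifted L-opsin supplies the separation.

I'd look instead at the routine, which names features by their order across a wide range of conditions. Order identifies a component only while the waveform keeps its shape. If the signal turns over, a former peak qualifies as a trough, and nothing in the output warns you.

That can happen here. Dim rod responses have N1 near 32 ms and P1 near 60 ms. At roughly 2.5 to 10 cd/m², you may get an inverted cone-like response, positive near 15 ms, negative near 40 ms and almost as big as the directly driven one. Your routine would log a healthy, slightly late rod N1. Results from other labs are mixed, so establish whether and where it happens on your rig.

At each level, record rhodopsin-isolating and L-opsin-isolating responses twice, at matched mean chromaticity, and add a steady background for noise. Cross-correlate with pigment excitation, since an individual LED's waveform can flip the sign. Then, before labelling anything, compare each rhodopsin trace with the noise, the dimmest rod response and that level's negated L-opsin response. Pass only rod-shaped levels to the routine. Show inverted ones separately, without flipping them or entering them as zeros.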